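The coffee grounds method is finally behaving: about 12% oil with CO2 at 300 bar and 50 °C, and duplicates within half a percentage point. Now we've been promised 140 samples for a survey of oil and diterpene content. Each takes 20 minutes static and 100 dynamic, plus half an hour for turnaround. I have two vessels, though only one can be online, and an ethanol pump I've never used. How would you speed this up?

I'd shorten the dynamic step by using less coffee and more CO2 per gram, cut the static step to five minutes, and alternate the vessels. A cycle of about an hour is a reasonable target, taking the survey from 350 instrument hours to 140.

First, run your current method once, collecting every 10 to 15 minutes, since you may be spending the last 40 on very little oil. Then try a third to half of the sample mass at the same flow, filling the space with glass beads. Even 3 g gives about 360 mg of oil, plenty for weighing and HPLC. If the whole system is rated for it, try 400 bar too, where the oil is considerably more soluble. If a slow tail persists, grind finer.

Empty, clean and pack one vessel while the other runs, and preheat it if you can, so turnaround is just venting, swapping and pressurizing. Dry the samples in batches as they arrive, because wet grounds go moldy quickly, and report on a dry basis.

I'd leave the ethanol pump alone. Ethanol speeds extraction, but it adds an evaporation step and brings along polar material that you would weigh as oil.

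Before committing, compare the old and new methods in duplicate on three contrasting samples, including an oily one. Look for oil within your half point and diterpenes within about 10%, since the two need not extract at the same rate. Then run a control coffee every 10 to 15 samples, and freeze the oils in amber vials because kahweol degrades readily.

If the survey needs total diterpenes, saponify the grounds directly in batches, as CO2 may leave some behind. And if it doesn't require SFE at all, or the short method fails, parallel hexane extractions will get you the oil figures sooner, with 15 or so samples also run by SFE for comparison.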